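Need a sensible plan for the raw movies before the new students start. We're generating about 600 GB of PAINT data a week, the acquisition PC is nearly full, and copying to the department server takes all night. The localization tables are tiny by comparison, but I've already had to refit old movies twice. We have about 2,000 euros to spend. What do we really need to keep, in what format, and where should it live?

Keep the raw movies behind every usable experiment, since you do refit, and delete failed runs and alignment tests after a month. You generate about 30 TB a year before compression.

- Spend the money on a four-bay NAS with four 16 TB drives, giving about 48 TB in RAID 5, and a direct 10 gigabit link if the budget stretches.
- Acquire to the local SSD, then transfer automatically each night, verifying checksums before deleting.
- Store losslessly compressed OME-TIFF or HDF5, which often roughly halves the size. Test that your fitting software reads it.
- Keep localizations, metadata and analysis settings permanently on the department server.
- RAID isn't a backup, so copy irreplaceable movies to the server or university tape too.

Give the students one folder naming scheme from day one.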